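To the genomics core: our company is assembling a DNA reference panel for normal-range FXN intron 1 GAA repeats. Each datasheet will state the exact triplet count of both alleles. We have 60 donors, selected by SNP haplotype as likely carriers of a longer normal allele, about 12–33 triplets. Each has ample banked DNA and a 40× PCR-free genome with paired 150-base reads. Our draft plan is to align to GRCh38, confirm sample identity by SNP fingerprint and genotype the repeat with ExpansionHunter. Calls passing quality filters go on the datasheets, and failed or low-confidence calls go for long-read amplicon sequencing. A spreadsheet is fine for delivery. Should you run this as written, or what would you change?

What I would get from ExpansionHunter is the pair of lengths that best explains the reads it recovers, whereas a customer will take the datasheet as the exact count on each chromosome. At 36 to 99 bases, these alleles all fit inside a read, and PCR-free libraries largely remove stutter. Fingerprinting covers swaps, and an imperfect haplotype prediction only changes which alleles we find.

But an exact count needs a read anchored on both sides. With 20× per allele and ten anchoring bases at each end, I expect about thirteen spanning reads at 12 triplets and only four at 33. This repeat also sits in an Alu element beside a poly-A tract, and crossing that tract cuts the four to about two. Reads from the longer allele match the six-triplet reference less well, so some could be misplaced among other Alu-associated repeats, although uniquely mapped mates should rescue many.

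Would the filters catch the resulting errors? Locus depth pools both chromosomes, so a well-covered short allele can make a call look healthy while its partner is sized from partial reads or missed. A shifted boundary between poly-A and GAA could also change the count without lowering depth. Sending only flagged calls onward therefore risks leaving errors in precisely the alleles these donors were chosen for.

Amplicons bring stutter and a bias towards shorter alleles, but at these lengths hundreds of accurate spanning reads should resolve both peaks and expose interruptions. DNA is plentiful, the assay is already planned, and 60 samples fit on one plate.

I would change the plan: sequence long-read amplicons from all 60 donors and take the datasheet counts from those. Keep the genomes for identity and cross-checking, and place primers outside the Alu, clear of donor variants. I cannot say how many passing short-read calls would be wrong, but I am confident that passing filters is insufficient to certify exact counts.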